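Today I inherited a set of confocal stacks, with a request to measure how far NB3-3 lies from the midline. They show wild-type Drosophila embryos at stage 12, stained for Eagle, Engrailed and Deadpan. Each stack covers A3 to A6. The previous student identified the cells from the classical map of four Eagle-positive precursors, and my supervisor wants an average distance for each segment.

Can I trust the map here? It misleads in thoracic hemisegments, where a fifth Eagle-positive neuroblast, the Msh-positive cell provisionally called NB3-4, takes the expected place of NB3-3. My stacks contain only A3 to A6 from wild-type embryos, where that cell is absent, so the existing stains are enough. I will pass over the Engrailed-positive NB6-4 and NB7-3 and take NB3-3 at row three, column three, with NB2-4 anterolateral to it. Then I will measure the distances and average them by segment.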